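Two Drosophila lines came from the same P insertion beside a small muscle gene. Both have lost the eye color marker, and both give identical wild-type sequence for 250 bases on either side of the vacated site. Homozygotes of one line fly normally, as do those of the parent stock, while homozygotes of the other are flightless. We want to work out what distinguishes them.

Start with what each chromosome contains: the parent's sequence, minus the element, plus any newly acquired changes. Those changes can include tiny indels 1–2 kb from a perfectly restored site. They are attributed to excision repair, though examples are too scarce to establish a rate or maximum distance.

A read reaching 250 bases says nothing about position 1,500. It follows that we must tile amplicons from homozygotes over at least 2 kb in each direction, continuing until the promoter and full transcript are covered.

Losing three bases from an 800 bp amplicon does not visibly move its band. Therefore every amplicon must be sequenced.

Differences from the assembly mix old polymorphisms with new damage. Hence we also sequence the parent, background strain and sibling line, then subtract:

Candidates = variants in the flightless line − variants shared with those stocks.

We confirm each candidate by a separate PCR, then test the gene through deficiency complementation and rescue. If flightlessness maps here but the subtraction leaves nothing, we widen the window to seek regulatory changes.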